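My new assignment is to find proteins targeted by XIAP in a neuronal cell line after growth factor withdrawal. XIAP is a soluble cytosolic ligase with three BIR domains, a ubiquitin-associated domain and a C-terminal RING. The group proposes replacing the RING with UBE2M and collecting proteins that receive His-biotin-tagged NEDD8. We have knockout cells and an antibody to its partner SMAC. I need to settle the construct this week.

Is there any reason to trim more than the RING? I would worry with a multipass membrane ligase, where keeping the membrane region and overall architecture can yield a fusion that is expressed but barely transfers NEDD8. There I would compare short cytosolic fragments from the outset.

XIAP is soluble, however, and has no membrane region to retain. Its BIR domains bind the partners I want to find, so cutting them away could cost me real targets. The proposed RING deletion is the sensible construct, and I'll make it without a truncation series.

I'll express it with tagged NEDD8 in the knockout cells and do the ordinary checks for expression, total conjugates and SMAC modification, using conditions that release SMAC from mitochondria. Unfused XIAP and unfused UBE2M will be my controls. Once labeling is confirmed, I'll purify on nickel and then streptavidin and submit the samples. Promising proteins will then need binding and ubiquitination tests with intact XIAP before I call them substrates.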